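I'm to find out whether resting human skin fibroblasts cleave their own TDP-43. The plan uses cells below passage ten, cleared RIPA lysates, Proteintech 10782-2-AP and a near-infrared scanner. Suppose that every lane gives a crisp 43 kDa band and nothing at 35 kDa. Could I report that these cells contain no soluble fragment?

I'd be trusting one detector with two versions of a target, having seen it respond to only one. Recognition can favour one version, and the other then gets recorded as absent. The standard DNA test for livestock strains of Staphylococcus aureus CC398 does this: it knows the Western lineage, so a separate Chinese animal lineage comes out as human.

My bright band would vouch only for intact protein, and I might deny cleavage that is really happening. In neuroblastoma cells, this polyclonal can miss the basal 35 kDa fragment even though its immunogen overlaps it. Nobody knows why, and labs' results are mixed, so for fibroblasts it's a suspicion to test.

I'll start with Abcam ab57105, at 1:1,000 overnight at 4°C, and run the polyclonal on duplicate lanes. I'll view the scans overexposed as well, and see whether any 35 kDa band fades with TDP-43 knockdown. If both blots stay blank there, I'll write only "not detected in the soluble fraction".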